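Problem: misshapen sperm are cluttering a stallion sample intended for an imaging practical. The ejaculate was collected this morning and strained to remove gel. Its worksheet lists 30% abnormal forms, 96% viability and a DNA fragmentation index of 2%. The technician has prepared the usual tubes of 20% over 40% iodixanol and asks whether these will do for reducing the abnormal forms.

Load extended semen onto the tubes already prepared, spin at 1,000 × g for 20 minutes, and keep the 20%/40% interface. Many malformed sperm are light and stay above the 20% layer, so remove that material first.

This arrangement causes trouble when semen carries a substantial load of dead or DNA-fragmented sperm, which settle on 40% with the good cells and need a 30% layer to separate them. Here, viability is 96% and fragmentation is 2%, leaving almost none to remove. Proceed as usual, with routine morphology and viability checks afterward.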